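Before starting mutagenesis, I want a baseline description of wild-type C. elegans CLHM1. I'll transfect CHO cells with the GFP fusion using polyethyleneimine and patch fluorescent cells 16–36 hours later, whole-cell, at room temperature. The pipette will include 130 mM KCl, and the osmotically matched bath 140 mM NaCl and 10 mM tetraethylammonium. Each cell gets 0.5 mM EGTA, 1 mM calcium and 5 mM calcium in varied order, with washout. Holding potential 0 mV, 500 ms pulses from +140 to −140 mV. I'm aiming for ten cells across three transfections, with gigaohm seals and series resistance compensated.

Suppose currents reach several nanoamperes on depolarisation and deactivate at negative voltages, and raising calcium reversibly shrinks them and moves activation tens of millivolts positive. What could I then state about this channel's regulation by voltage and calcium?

The first thing to consider is whether the current belongs to CLHM1, since removing calcium can loosen seals and unmask endogenous conductances. Seal leak, however, is roughly linear and instantaneous, and CHO background currents are usually tens to a few hundred picoamperes when swelling is avoided. Neither is a good explanation for several nanoamperes that deactivate at negative voltages and recover on washout. A few GFP-only cells would document that background, which you will need anyway for weak mutants.

Series resistance also deserves a rough calculation. At 5 nA, a residual 1–2 MΩ gives a 5–10 mV error, enough to affect a fitted midpoint but too small to produce your shift. For outward currents, it also makes the larger, low-calcium currents appear to need more depolarisation, so it would tend to understate the effect.

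Calcium can also screen membrane surface charge and shift gating without binding a dedicated site. That might contribute roughly 5–15 mV between 1 and 5 mM, and more relative to EGTA if no other divalent ion is present. This limits what you can say about mechanism, but the calcium dependence itself remains real.

You could therefore state that GFP-tagged CLHM1 in CHO cells produces a voltage-dependent conductance that activates on depolarisation and deactivates on hyperpolarisation, and that extracellular calcium reversibly inhibits it and shifts activation to more positive voltages. Varied order and washout make rundown an unlikely explanation. Report current density, deactivation kinetics, and the activation midpoint and slope in each solution, calling the midpoints apparent if activation does not saturate or settle within 500 ms. Three calcium conditions will not give a reliable affinity, locate a binding site or exclude some pore block, but they provide a sound baseline for your mutants.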